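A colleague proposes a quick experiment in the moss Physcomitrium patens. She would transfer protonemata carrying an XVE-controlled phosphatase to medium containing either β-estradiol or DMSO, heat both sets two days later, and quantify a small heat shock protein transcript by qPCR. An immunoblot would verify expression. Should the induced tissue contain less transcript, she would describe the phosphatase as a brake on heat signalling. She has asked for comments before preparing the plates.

The plan needs the parental moss, heated after both estradiol and DMSO pretreatment, in the same run. As written, every sample with induced phosphatase also contains estradiol, so either could explain a lower reading.

The immunoblot cannot settle this. In Arabidopsis seedlings stressed by the metabolite MEcPP, estradiol blunts unfolded protein response markers without any estradiol-inducible construct, and routine checks give no warning. It may or may not do something similar in heated moss, but a few more plates will cover the possibility.

She should express each biological replicate as reference Ct minus marker Ct, and find the average shift caused by estradiol in each strain. The transgenic shift minus the parental shift estimates the construct's log2 effect, as long as the chemical itself shifts both strains equally. The matching test is the strain × estradiol interaction in a two-way ANOVA, reported with its confidence interval. An empty-vector strain would account for XVE activation too.

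I recommend going ahead with the parental plates added, and pursuing the brake hypothesis only if the transgenic strain shows the clearly larger fall.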